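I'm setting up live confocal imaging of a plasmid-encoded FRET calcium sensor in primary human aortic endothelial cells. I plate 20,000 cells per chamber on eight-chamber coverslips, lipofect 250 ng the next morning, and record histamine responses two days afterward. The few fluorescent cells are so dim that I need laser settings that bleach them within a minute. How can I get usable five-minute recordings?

Make more sensor before adjusting the microscope. Innate DNA sensing through TBK1/IKKε likely holds expression down, and stronger illumination only bleaches what little you have.

Transfect 50 ng per chamber (2.5 µg per million cells) in full growth medium, adding the kinase inhibitor MRT67307 at 5 µM immediately beforehand. Rinse away complexes after four hours, but **restore 5 µM inhibitor until hour 24**. Image after one drug-free day.

Total protein should climb about four- to fivefold. Per-cell gains are uncertain, so compare brightness, positive-cell counts and histamine responses with an inhibitor-free chamber.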